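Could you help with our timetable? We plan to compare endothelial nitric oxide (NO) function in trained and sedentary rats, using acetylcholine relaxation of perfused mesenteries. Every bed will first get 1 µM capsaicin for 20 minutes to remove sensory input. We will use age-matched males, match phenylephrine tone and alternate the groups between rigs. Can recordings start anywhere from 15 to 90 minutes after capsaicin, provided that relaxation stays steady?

Most people would worry about differences between rigs, but alternating the groups covers that. My concern is that you are silencing one system while measuring another that is coupled to it. Treatments often travel along such connections, and the second system's altered behaviour then passes for normal. Plant physiologists meet this with streptomycin, which blocks chloroplast protein synthesis yet also slows a pigment conversion by an enzyme made elsewhere, apparently indirectly. Their routine fluorescence readings can miss it.

Your connection runs from nerves to endothelium. You would underestimate NO function, by different amounts at different times, and could lose a real training effect.

In this bed, capsaicin releases calcitonin gene-related peptide (CGRP), which suppresses stimulated NO production. The loss is evident at 15 minutes and nearly complete at 60. Prostanoids take over, so steady acetylcholine relaxation cannot justify your timetable.

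Omit capsaicin if you can. Otherwise, give 300 nM of the antagonist CGRP(8–37) from 15 minutes before and throughout capsaicin, verifying desensitization and antagonist washout. Fix one recording time, with matched vehicle controls. Then measure the NO component itself, giving 100 nM acetylcholine for one minute in beds treated with 10 µM indomethacin and contracted with 70 mM KCl.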